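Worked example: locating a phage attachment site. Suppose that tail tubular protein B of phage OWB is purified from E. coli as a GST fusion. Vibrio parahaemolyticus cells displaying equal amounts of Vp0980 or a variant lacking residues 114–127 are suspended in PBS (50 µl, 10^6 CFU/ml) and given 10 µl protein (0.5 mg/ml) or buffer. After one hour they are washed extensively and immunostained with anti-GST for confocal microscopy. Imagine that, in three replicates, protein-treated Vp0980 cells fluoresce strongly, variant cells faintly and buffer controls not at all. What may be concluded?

What could make these cells glow, other than the tail protein binding? The buffer controls rule out autofluorescence and antibodies sticking directly to the bacteria, so the signal requires the added fusion.

That leaves me wondering about GST itself, since buffer does not control for the tag. I am adding 5 µg of protein to about 50,000 cells, a huge excess, so some nonspecific sticking is plausible. But the variant cells receive the same tag, contaminants and washes, and they stain only faintly. For GST to explain the contrast, it would have to recognise something dependent on those particular fourteen residues, which is much less likely than recognition by a phage tail protein. GST also dimerises and could strengthen retention through avidity, but that affects apparent affinity without creating the preference. A GST-only sample would be a simple confirmation.

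I also ask whether the deletion merely reduces the available target. Equal display is given, so that explanation fails, and an hour in PBS is mild handling shared by both strains. The deletion could still reshape a neighbouring part of Vp0980, which limits how precisely I can place the contact.

I conclude that tail tubular protein B binds cells displaying Vp0980, and that residues 114–127 are needed for most of that binding. They are the likely attachment site or help to form it. The faint remainder may be background or weak binding elsewhere. Showing direct contact with those residues, or that whole phage needs them to adsorb, would take a separate binding or adsorption assay.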